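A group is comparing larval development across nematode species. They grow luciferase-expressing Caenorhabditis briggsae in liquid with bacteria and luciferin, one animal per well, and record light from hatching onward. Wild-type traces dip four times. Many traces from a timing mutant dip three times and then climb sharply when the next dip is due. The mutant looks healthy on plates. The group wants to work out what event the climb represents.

Recover those animals from their wells and inspect their heads by differential interference contrast microscopy, checking the vulva too. This follows from how traces arise. Light requires ingested luciferin, and molting interrupts feeding, so molts produce dips. A climb replacing a dip may therefore be a molt gone wrong. Vulval bursting raises light, but failed shedding of pharyngeal cuticle can accompany a rise too, so brightness proves neither rupture nor death. Cuticle tethered at the mouth identifies failed shedding, which plate-grown animals may never show. The link rests on one C. elegans genotype, so C. briggsae needs its own confirmation.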